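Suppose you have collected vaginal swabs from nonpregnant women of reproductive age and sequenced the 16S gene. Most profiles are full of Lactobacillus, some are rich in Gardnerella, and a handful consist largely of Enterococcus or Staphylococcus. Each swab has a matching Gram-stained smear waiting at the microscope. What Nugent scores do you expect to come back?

Expect low scores for the first group and high scores for the second. For that last handful, your best prediction is 0–3. The rules tempt you to say 4–6, since missing lactobacilli earn four points and cocci earn none. Yet these communities most often land a category lower. Reads are proportions while slides are scored by cell counts, which may explain it, though the cause is untested. So group your samples by community subtype, tabulate each against blinded smear scores, and let those pairs guide your predictions.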